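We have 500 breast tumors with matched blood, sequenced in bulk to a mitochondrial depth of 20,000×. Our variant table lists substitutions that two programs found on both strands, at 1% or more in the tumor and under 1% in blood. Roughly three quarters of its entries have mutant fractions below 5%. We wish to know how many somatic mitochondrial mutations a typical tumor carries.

Imagine an unmutated site that is misread 0.9% of the time on either strand. Its sampling standard deviation is √(0.009 × 0.991/20,000), about 0.07 percentage points. Occasionally the tumor will cross 1% while the blood does not, and both programs will accept the same 200 or so wrong reads. Summing the table counts all such events.

Errors of this size rarely reach 5%, so take calls above 5% as the standard, and let r be their T>G proportion. Excess T>G is a known sign of such errors, though other workflows may favor other substitutions.

In each lower bin (1–2%, 2–3%, 3–5%), suppose a share a of calls is false, and a fraction q of those is T>G. The bin's T>G proportion is then

p = (1 − a)r + aq.

Since q cannot exceed 1,

a ≥ (p − r)/(1 − r).

This rough minimum assumes that real mutations have one spectrum at all fractions. We therefore count above 5%, sacrificing some real mutations, unless every added bin matches the standard in both substitution types and strand bias.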